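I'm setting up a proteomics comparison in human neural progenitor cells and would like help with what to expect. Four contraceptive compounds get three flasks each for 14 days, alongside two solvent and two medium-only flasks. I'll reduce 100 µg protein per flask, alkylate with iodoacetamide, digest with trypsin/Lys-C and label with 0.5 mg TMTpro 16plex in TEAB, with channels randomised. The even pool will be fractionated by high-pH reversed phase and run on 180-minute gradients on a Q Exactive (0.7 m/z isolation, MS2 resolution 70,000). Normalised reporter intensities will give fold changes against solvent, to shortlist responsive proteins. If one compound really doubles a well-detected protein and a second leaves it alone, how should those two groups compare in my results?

The main thing standing between a true doubling and your measured ratio is co-isolation. Other peptides entering the isolation window release the same reporters, and since most are unchanged, they pull ratios towards one. As a rough illustration, if background supplies 20% of the control reporter signal, a doubling reads as 1.8-fold, and at 40% it reads as 1.6-fold. Hiding the change would take background dominating most of that protein's spectra. That is unlikely for a well-detected protein with fractionation, long gradients and a 0.7 m/z window.

I also considered whether the tags could create a difference. Your 70,000 resolution separates the closely spaced N and C reporters. Isotopic impurities move a few percent of signal between channels, which is far too little to mimic a doubling and can be corrected with the lot's values. Randomising the channels also keeps that leakage from consistently favouring one group.

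The preparation gives little reason for concern either. TEAB has no primary amine to consume the label, and a 5:1 ratio of tag to peptide is ample. Iodoacetamide can modify residues besides cysteine, and TMTpro can label some hydroxyl groups, but these side reactions should affect every sample similarly. Residual contraceptive compound will be far too scarce after harvesting to compete for either reagent, and any effect of the solvent on the cells is shared by your reference flasks. Normalisation removes overall differences in recovery, and one doubled protein won't shift it.

You should therefore see the two groups separate clearly. The first compound's three flasks should sit at roughly 1.5 to 1.9 times solvent (about 0.6 to 0.9 in log2), while the second's should scatter around 1.0. The design suits your shortlist, provided you avoid a strict twofold cutoff, since a real doubling will usually read somewhat below two.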